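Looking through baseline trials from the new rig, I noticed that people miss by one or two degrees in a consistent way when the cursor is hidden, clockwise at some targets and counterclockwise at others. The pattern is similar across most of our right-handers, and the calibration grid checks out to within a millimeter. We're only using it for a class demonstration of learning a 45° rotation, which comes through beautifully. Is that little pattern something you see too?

Yes, that's a well-known pattern, and it doesn't suggest anything is wrong with your rig. People reaching without visual feedback make small, systematic errors that depend on target direction, clockwise in some parts of the workspace and counterclockwise in others. One or two degrees is at the modest end of normal, and it's usual for right-handers sitting in the same position to look alike.

The biases are thought to come largely from small mismatches between where the hand is felt to be and where things are seen, with contributions from perceived target direction and the mechanics of the arm. With the cursor visible, people correct much of the error, which is why it stands out when you hide it. Your calibration check makes a hardware explanation unlikely, and the bias is tiny beside a 45° rotation, so I'd run the demonstration as it is.

If you want tidier plots, average each person's no-cursor baseline reaches at each target, using about five per target, and subtract that from their later reaches to the same target. Averaging over complete cycles of evenly spaced targets will also cancel most of it. The correction only really matters if you later compare individual targets or look for effects of a few degrees, as in a generalization experiment. Keeping the chair centered and the start position fixed helps, because the pattern shifts with where the hand is relative to the body.

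It could also make a nice extra for the class. Have the students plot their baseline error against target direction and overlay their curves, and they'll see that they share a bias none of them knew about.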